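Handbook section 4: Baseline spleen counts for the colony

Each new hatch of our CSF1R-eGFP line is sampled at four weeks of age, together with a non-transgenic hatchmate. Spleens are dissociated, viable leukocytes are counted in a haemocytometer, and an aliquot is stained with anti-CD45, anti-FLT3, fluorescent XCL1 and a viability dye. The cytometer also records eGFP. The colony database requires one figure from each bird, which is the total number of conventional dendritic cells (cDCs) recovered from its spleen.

The customary first move with a reporter bird is to gate on eGFP, which here undercounts cDCs by around 20%. The missing cells have normal surface CSF1R but express the transgene weakly or not at all.

1. Draw a generous leukocyte scatter gate and select singlets, so that clumps do not distort the count.
2. Retain viable CD45-positive events, because dead cells bind XCL1 even without its receptor, XCR1.
3. Display FLT3 against XCL1 for all these cells, regardless of eGFP. This step matters most, since it keeps reporter-negative cDCs in view.
4. Enclose the distinct FLT3-high XCR1-positive cluster, setting the XCR1 edge with a fluorescence-minus-one tube. Weaker FLT3 staining includes macrophage-like cells.
5. Enter (cluster events ÷ live singlet events) × viable cells recovered, which scales the aliquot to the whole preparation.
6. Only now examine eGFP, using the hatchmate to define background. Expect a negative or low minority. Its absence suggests a leftover eGFP gate or acquisition threshold.
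7. Record that minority for every bird. The 20% figure rests on limited evidence from young birds of one line, so never use it as a correction factor.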